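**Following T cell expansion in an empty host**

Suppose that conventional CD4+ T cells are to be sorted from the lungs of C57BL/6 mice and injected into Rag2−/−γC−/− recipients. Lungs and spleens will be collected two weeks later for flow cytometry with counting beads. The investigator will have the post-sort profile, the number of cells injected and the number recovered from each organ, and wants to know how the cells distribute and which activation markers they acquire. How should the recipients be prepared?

An ordinary sort and transfer is appropriate, with no depleting antibody directed at the graft.

A similar experiment does need more. When mouse lung MAIT cells are placed in these hosts, conventional T cells that start below 1% reach nearly a tenth of the graft within two weeks. A brief, early course of anti-CD4 plus anti-CD8 makes them undetectable, while the established graft still includes CD4+, CD8+ and double-negative MAIT cells.

Here, however, conventional CD4+ T cells are the population under study. They are among the cells that the course removes, so giving anti-CD4 would deplete the very thing to be measured. The continued presence of CD4+ MAIT cells after treatment offers no reassurance about other CD4+ cells.

The usual procedure is as follows.

1. Prepare a single-cell suspension from donor lungs, and stain it with a viability dye and the sorting panel.
2. Sort live, single CD45+ CD3+ CD4+ CD8− cells, using MR1 and CD1d tetramers to exclude MAIT and invariant NKT cells.
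3. Reanalyse a sample of the sorted cells. Record purity and activation markers, since these provide the baseline for later changes.
4. Count viable cells, and inject the same number intravenously into each recipient.
5. At the planned two weeks, process lungs and spleens consistently across animals, stain them and add counting beads.
6. Calculate the cells in each tube as cell events divided by bead events, multiplied by the number of beads added. Divide by the fraction of the organ stained to obtain the total recovered.
7. Report absolute numbers and activation markers for each organ, along with the identity of the recovered T cells.

For this conventional CD4+ graft, carry out the transfer as planned and leave the recipients untreated.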